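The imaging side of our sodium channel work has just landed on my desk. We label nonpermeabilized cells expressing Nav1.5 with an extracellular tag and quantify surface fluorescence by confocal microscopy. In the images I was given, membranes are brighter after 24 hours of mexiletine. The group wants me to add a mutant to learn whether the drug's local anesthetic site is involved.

A drug's slow, chaperone-like action can depend on a different residue from its immediate block. Mexiletine's enhancement of current needs Y1767 but tolerates F1760A, so brighter F1760A membranes would not exclude the site. I will therefore begin with Y1767A.

For mutant and wild type, I will image paired drug and vehicle coverslips, calculate treated-to-vehicle surface fluorescence, and test whether construct changes the treatment effect. My expectation that only wild type brightens comes from limited electrophysiology, so I will patch sister cultures and check that untreated Y1767A reaches the membrane.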